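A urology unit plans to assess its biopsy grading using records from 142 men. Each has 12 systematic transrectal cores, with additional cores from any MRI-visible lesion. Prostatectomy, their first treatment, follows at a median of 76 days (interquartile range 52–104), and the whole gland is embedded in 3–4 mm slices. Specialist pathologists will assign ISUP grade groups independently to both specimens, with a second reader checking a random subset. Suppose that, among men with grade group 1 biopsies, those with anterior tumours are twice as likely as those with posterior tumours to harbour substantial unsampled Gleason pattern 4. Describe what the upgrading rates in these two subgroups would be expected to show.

A grade group 1 biopsy is upgraded when the prostatectomy shows enough pattern 4 to enter the Gleason score. Embedding the whole gland at 3–4 mm should reveal nearly all substantial deposits, and no intervening treatment distorts the morphology. Transrectal cores reach the anterior gland poorly, and MRI targeting only partly compensates, but the supposed twofold difference already describes what remains unsampled after both.

One possible complication is that tumours progress while awaiting surgery, so that new pattern 4 is mistaken for missed pattern 4. To change the comparison, this would have to affect a sizeable fraction of men within about eleven weeks, or act very differently by location. Low-grade prostate cancer evolves over years. Even a generous rough estimate of 5% true progression annually gives only about 1% over 76 days, against upgrading rates that commonly run to tens of percent. The delay is therefore a negligible contributor.

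A second consideration is upgrading caused by small amounts of pattern 4 or by disagreement over borderline glands. This would add cases to both subgroups and pull the ratio towards one. For illustration, if substantial missed pattern 4 occurred in 50% and 25%, and a tenth of the remaining men were upgraded for these other reasons, the rates would be 55% and about 33%, a ratio of 1.7. Specialist reading should keep this dilution modest, and it would not reverse the order.

The anterior subgroup should therefore show the higher upgrading rate, approaching twice the posterior rate, with most upgrades going to grade group 2 and fewer to group 3 or above. The excess would properly be attributed to biopsy sampling. Since only some of the 142 men will have grade group 1 biopsies, the observed ratio will have a wide confidence interval.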